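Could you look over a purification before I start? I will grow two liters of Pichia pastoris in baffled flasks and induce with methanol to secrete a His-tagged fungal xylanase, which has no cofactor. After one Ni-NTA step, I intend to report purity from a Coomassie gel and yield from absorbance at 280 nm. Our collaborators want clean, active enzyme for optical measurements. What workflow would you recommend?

A Coomassie gel reports protein contaminants only, so a single band can overstate purity. Nanobodies secreted by methanol-induced Pichia can leave Ni-NTA looking clean on a gel yet carrying a yellow pigment with a broad peak near 400 nm. Washing the resin with lauryldimethylamine N-oxide (LDAO) removes it without noticeable protein loss. That remedy is established for related divalent nanobody fusions, so find out on a portion whether your xylanase needs it and tolerates it.

1. Make every solution in 20 mM Tris, 150 mM NaCl, pH 8.0.
2. Load some of your material on Ni-NTA and wash with 20 column volumes containing 20 mM imidazole.
3. Split the resin equally. Pass 20 column volumes of 1% LDAO through one half and the same amount of buffer through the other. The choice of detergent matters most. Experience with nanobodies is that 1% Triton X-100 does nothing and 1% Empigen helps only modestly. The color also withstands 1 M NaCl and anion exchange.
4. Rinse both halves with 30 column volumes of buffer, and elute both with 300 mM imidazole. The amount of LDAO left behind is unknown, so measure it if your collaborators' methods are sensitive to detergent.
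5. Compare yields from band intensities, because pigment may add to the 280 nm reading.
6. Match the protein concentrations, record spectra against elution buffer, and assay xylanase activity in both samples.

Look at the buffer-washed sample first. If it has no absorbance at 350–500 nm even after concentration, leave LDAO out. If both samples are inactive, sort out the enzyme or the assay before choosing. If the treated sample stays colored, or its yield or activity drops, move to a different separation. If it loses the color and keeps its yield and activity, purify the remaining culture with the LDAO wash.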